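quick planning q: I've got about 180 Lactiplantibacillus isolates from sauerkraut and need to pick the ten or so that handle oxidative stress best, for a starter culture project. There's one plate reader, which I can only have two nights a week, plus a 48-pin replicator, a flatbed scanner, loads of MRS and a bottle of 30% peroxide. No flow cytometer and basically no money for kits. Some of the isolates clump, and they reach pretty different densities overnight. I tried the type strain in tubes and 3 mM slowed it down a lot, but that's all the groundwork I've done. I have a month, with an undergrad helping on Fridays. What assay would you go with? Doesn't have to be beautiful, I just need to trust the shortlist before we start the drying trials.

I'd pin everything onto MRS agar containing peroxide, scan the plates, then retest the best 25 or so with a survival assay. Agar is more forgiving of clumps and needs no reader.

- In week one, try a dozen isolates on 0, 0.25, 0.5, 1, 2, 4 and 8 mM, pinned as for the real screen, to find three doses that separate them. Include the low doses because your 3 mM may not carry over to agar: a broth culture can collectively use up an oxidant and recover, while sparse cells on a plate face a continuing supply by diffusion. Your bottle is about 9.8 M. Add it to agar at 50 °C and use the plates that day, because MRS consumes peroxide.
- In weeks two and three, screen twice from independent cultures, changing positions to catch edge effects. Four arrays hold 45 isolates each plus three type strain spots. Grow cultures to stationary phase, mix hard and roughly match ODs, since heavy inocula protect themselves. Scan after 48 hours at 30 °C and score each spot in ImageJ relative to its untreated counterpart.
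- In week four, wash the finalists, adjust to OD 0.5 in saline and expose for 30 minutes, piloting 5 to 40 mM beforehand. Dilute immediately, spot for counts and rank by survival against untreated cells, ideally on two days.

Fridays suit pouring and pinning if you can scan on Sunday. If agar separates them poorly, use your reader nights to measure the extra lag with peroxide, though clumpers will be noisy. Peroxide tolerance only partly predicts drying survival, so carry a few spares forward.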